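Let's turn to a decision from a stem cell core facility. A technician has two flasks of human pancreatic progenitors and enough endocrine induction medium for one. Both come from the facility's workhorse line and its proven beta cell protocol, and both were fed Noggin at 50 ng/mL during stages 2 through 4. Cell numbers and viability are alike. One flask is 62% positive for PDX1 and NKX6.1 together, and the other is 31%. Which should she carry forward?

She should take the 62% flask, just as you would expect. Remember when that number becomes treacherous: if BMP signaling goes uninhibited, an intestinal program, visible as CDX2, can sit inside the very cells you counted, and endocrine yield can be dismal. But look at what she fed them. Both flasks had sustained Noggin, within a protocol already known to work for this line. She is simply choosing between more progenitors and fewer. So she induces the flask with twice as many and measures C-peptide with NKX6.1 at the end, as always.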